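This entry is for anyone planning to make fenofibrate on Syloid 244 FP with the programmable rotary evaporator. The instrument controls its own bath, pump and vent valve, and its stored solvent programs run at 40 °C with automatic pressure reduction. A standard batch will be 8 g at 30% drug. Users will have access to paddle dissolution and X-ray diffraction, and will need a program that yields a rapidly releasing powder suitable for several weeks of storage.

Write a manual program with two stages. The stored programs evaporate cool under vacuum, which typically leaves release about 25 percentage points below that obtained by atmospheric boiling. The reason is still unknown.

1. Dissolve 2.4 g fenofibrate in 100 mL ethyl acetate, then add 5.6 g silica. Acetone gives powder that loses release in storage, and isopropanol gives slower release and more crystals. Do not exceed 30% drug, since crystals develop on storage at 35%.

2. Set the first stage to 77 °C and 50 rpm, with the pump off and the vent open. Disable automatic pressure reduction. This setting affects initial release more than the choice of solvent does.

3. Run until no liquid is visible, allowing up to 30 minutes. Require manual confirmation at this point, so that the pump cannot start on a wet suspension.

4. Set the second stage to hold below 10 mbar for 30 minutes. This completes the drying.

5. Add powder containing 150 mg drug to 900 mL of 0.1 M HCl with 0.01 M sodium dodecyl sulfate and 0.034 M NaCl, paddle-stirred at 37.5 °C. This non-sink test is needed even when diffraction shows almost no crystals, because nearly amorphous powder can still release slowly.

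6. Sample from 5 to 120 minutes, since the concentration can drop after an early peak. Expect more than 80% release within ten minutes.

7. To compare batches, average the squared differences in percent released across the time points to obtain D. Calculate f2 = 50 log10[100/√(1 + D)]. A value below 50 means the profiles differ.

8. Store the powder in closed vials, where it should remain essentially amorphous for eight weeks at 40 °C and 75% humidity. Save the program under the product name and select it for every batch.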